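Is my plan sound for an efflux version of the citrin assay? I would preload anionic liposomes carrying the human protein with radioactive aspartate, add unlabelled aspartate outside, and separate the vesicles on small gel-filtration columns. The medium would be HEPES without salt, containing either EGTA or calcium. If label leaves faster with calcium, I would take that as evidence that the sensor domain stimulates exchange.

Your plan needs a replacement cation. In citrin uptake assays with salt-free anionic liposomes, chelation can halt exchange and calcium can rescue it independently of the sensor. The mechanism is unknown, so switching to efflux and columns leaves the risk open.

Add equal free magnesium to both media, with 1.5 mM as a first guess, and run sensor-deleted citrin in parallel. If magnesium restores exchange and calcium adds nothing, abandon the interpretation. If efflux is still faster, increase magnesium, and accept sensor control only if the difference endures and an active deletion loses it.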